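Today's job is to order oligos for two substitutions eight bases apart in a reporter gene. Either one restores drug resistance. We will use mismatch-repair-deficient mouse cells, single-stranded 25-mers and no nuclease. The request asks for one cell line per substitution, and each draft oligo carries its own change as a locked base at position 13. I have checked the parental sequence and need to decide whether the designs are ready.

A rushed review would treat these as linked edits and add protection they do not need. If one oligo carried both, at positions 5 and 13, cutting within the 5′ arm would usually discard the outer change. I would then put three phosphorothioate linkages immediately 3′ of it.

Here each substitution has its own oligo and sits at the centre. The arms match the chromosome, so trimming them loses no edit. I will order both with ordinary linkages, transfect separately, select, and sequence a few colonies from each.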